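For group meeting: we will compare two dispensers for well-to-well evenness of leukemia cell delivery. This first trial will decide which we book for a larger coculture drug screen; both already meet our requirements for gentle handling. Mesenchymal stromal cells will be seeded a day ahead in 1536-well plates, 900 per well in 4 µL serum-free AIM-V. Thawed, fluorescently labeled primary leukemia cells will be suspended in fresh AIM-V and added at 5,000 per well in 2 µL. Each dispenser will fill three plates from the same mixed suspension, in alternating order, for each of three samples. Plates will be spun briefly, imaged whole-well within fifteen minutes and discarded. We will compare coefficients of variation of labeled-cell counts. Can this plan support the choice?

What the camera will count is fluorescent objects in focus at the bottom of each well, so let's see how closely that follows the number of cells delivered. The stroma is unlabeled, and fifteen minutes leaves little time for it to pick up enough dye to pass for leukemia cells. Uneven stromal seeding shouldn't turn into uneven counts, then. Nor does it matter much how well the stroma attaches without serum, because nothing gets washed or aspirated.

Could cells be there and go uncounted? Six microliters stands a few millimeters deep in these wells, and unaided settling would be slow, but the spin brings the cells down. Whole-well imaging then catches those that drift toward the walls. Crowding might be worse, since merged cells would flatten real differences between wells. The floor is roughly two square millimeters, though, and 5,000 cells about ten microns across cover around 0.4, or a fifth of it. Some will touch, but that is well short of a packed layer, so fuller wells should still give higher counts, with similar slight undercounting for both machines.

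Thawed cells do bring dead cells, clumps and variable labeling. But both dispensers draw from the same mixed suspension, and alternating the order spreads any deterioration between them. If one lets cells settle or clog during a fill, that's part of the performance we want to measure, and three samples will show whether it recurs. Overnight evaporation could shrink the edge wells' volume, but it wouldn't change how many labeled cells land in them. Damage that appears later would be invisible here, but both already meet the handling requirement.

Then is there enough resolution? Random sampling of 5,000 cells gives a coefficient of variation of about 1.4%, which is low enough to expose any unevenness that would matter in a screen. Each plate supplies plenty of wells for its estimate, and nine plates per dispenser, paired across three samples, will show whether a difference is consistent. A tie would be useful too, since we could then book on convenience.

Yes, this plan can support the choice. I'd run it as written and book the dispenser with the consistently lower variation.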